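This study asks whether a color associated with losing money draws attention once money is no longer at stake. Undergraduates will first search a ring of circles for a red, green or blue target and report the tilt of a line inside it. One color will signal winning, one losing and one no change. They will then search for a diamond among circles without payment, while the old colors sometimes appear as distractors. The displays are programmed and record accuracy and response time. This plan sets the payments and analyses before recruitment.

**Payments.** The interpretation depends chiefly on each color's incentive, defined as expected payoff if correct minus expected payoff if missed. Charging 5¢ for finding the loss target and 15¢ for missing it would keep people searching, but the incentive would be +10¢. Any later capture could then reflect relative reward.

We will therefore attach the loss to correct responses and score errors and timeouts as zero for every color.

| Target | Outcome if correct | Incentive |
|---|---|---|
| Gain | +10¢ (80%), −10¢ (20%) | +6¢ |
| Neutral | 0 | 0 |
| Loss | −10¢ (80%), +10¢ (20%) | −6¢ |

Participants will start with $10 and complete 600 trials with an 800 ms deadline and counterbalanced colors. They will be told only that they can win or lose money. Although missing loss targets pays best, people largely keep responding.

**Trial selection.** Somewhat lower accuracy would give the loss color fewer learning opportunities, which could itself weaken capture. Each trial will therefore show the color with the fewest correct responses so far, with ties broken randomly. We will pilot the deadline, inspecting accuracy and timeouts by color and block.

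**Capture.** The test will include gain, loss, neutral and no trained distractor. Neutral will be the baseline because any former target can attract attention. We will confirm gain capture, compare gain with loss directly, and compute a Bayes factor for loss against neutral. Since effects may be only 10 to 20 ms, we will recruit 90 people.

**Withholding.** Afterward, participants will explain why they won or lost money, and any mention of color will count as awareness. We will test the interaction of awareness with distractor condition. Spotting the loss color in order to skip it predicts loss capture, particularly among aware participants. Finding neither capture nor an interaction would weaken that account without excluding it.

**Scope.** Conclusions will cover small monetary losses, and a null result will leave suppression unresolved.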